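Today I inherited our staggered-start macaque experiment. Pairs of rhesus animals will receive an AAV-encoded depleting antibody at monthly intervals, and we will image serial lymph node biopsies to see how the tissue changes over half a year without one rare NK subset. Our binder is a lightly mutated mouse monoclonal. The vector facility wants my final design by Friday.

I will make the first pair a pilot of the plain chimera. Heavily mutated HIV antibodies often provoke anti-drug antibodies, but their record can exaggerate my risk, while grafting could weaken binding and immunosuppression would alter the nodes. I will order unchanged mouse variable domains on tagged rhesus IgG1-LS, with three miR-142 target sites, and give seronegative animals intramuscular AAV9 at 3 × 10^12 genome copies/kg without drugs. The precedent is thin, so I will monitor serum and cells, and redesign if anti-drug antibodies rise while antibody collapses and targets return.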